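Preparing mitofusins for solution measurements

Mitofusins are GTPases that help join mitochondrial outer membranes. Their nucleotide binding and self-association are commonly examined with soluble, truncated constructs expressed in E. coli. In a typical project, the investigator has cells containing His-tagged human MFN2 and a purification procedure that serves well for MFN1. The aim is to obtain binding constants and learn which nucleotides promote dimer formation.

The two proteins require different handling. MFN2 releases GDP roughly ten times more slowly, and its dimers survive hydrolysis. Conventional buffers containing 400 mM salt and 5 mM magnesium consequently yield occupied, largely dimeric protein, which obscures both binding and induced assembly.

To obtain empty monomer, omit magnesium from every stage before gel filtration. Perform lysis and nickel chromatography in 1 M NaCl, then dialyze overnight in 800 mM NaCl. These stages use HEPES at pH 7.5 and 4 °C with 2.5 mM β-mercaptoethanol. Following any tag removal, gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT, omitting DTT for calorimetry.

Two checks are necessary because GDP-bound monomers exist. Light scattering should indicate approximately 50 kDa, and ion-pair HPLC of denatured material should reveal no guanine nucleotide.

Support for this procedure is limited to one human construct and its point mutants. It is unnecessary for MFN1 and should be skipped when the post-hydrolysis dimer is the desired product.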